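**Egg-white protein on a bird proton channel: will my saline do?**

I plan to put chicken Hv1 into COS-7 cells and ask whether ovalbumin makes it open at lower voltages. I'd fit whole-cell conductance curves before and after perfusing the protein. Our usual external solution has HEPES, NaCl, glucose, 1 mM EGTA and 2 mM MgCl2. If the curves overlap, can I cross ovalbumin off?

**Best answer:** Overlap in that solution wouldn't be enough. For human Hv1 in HEK293T cells, 1 mM of the chelator EGTA pulls activation roughly 40 mV negative and masks serum albumin's action. Whether that carries over to your combination is unsettled, but it would give you a false negative.

Start with a few cells in plain bath, ovalbumin, 1 mM EGTA and both, at matched pH and free magnesium. If ovalbumin works in EGTA, keep your saline and measure against EGTA alone. If it works only in plain bath, omit chelator and investigate metal removal and binding. If neither works, call it inactive under these conditions, provided 500 µM fatty-acid-free human albumin activates human Hv1 in HEK293T cells in your plain bath.

**Comment:** Do we actually know why EGTA hides albumin's effect?

**Reply:** The cause isn't settled. Both might favor the activated state, leaving no room for more, or both might remove inhibitory trace metals. Albumin binds the human channel and activates its H140A mutant, which binds zinc poorly, and that argues against simple zinc removal. Either way, run the four conditions first.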